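A weak binding signal can mean few molecules, or many molecules with few usable sites. Amyloid-beta mixed with an amphipol polymer can form plentiful fibrils while thioflavin T, the usual reporter dye, hardly responds. The polymer possibly blocks the dye's grooves, and electron microscopy reveals what was missed.

Nerve terminals in tissue with aggregating alpha-synuclein can likewise seem stripped of the protein with one antibody, although an antibody to a distant site shows that much remains. Aggregation may hide the first site. Each error comes to light through a readout that avoids the doubtful site.

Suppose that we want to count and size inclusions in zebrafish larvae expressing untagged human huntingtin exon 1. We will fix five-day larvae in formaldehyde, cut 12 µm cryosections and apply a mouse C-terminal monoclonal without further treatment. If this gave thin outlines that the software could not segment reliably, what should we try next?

Here too, one kind of binding defines the whole object. Wherever assembly makes that binding uneven, parts of the object disappear. The monoclonal corresponds to the dye or the first synuclein antibody, and the inclusion core to the unseen protein. We might undercount, or spend weeks improving penetration unnecessarily. In zebrafish this remains a suspicion to be tested.

In fixed cultured cells, huntingtin rings depend on the antibody clone, and a second clone can label the same inclusions throughout. The molecular reason is unknown. So first co-stain with a proline-repeat antibody from another host, trying several clones without retrieval and including nontransgenic larvae. Compare line profiles through inclusion centres. If the new signal fills the outlines, general antibody exclusion is unlikely, and rim and core probably differ in epitope availability. Because repeat antibodies also miss some inclusions, count objects found in either channel, and record each as ringed, filled or unlabelled for both antibodies.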